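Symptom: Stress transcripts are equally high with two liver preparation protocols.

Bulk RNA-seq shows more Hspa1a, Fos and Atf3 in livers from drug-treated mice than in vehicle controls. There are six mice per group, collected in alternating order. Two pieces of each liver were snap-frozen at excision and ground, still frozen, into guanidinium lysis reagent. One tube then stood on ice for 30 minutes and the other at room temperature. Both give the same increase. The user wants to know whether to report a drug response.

Most people would first compare treated and control mice with a standard differential expression test, and that is the right action here.

Agreement between warm and cold preparations can mislead when living cells are being digested out of a tissue. Such cells can transcribe stress genes even on ice, so both preparations may share an artifact. These livers were frozen at excision and went straight into a denaturant. During the 30-minute wait, the tubes held lysate that could not transcribe at either temperature. There is no synthesis during preparation to measure with a metabolic label.

Check RNA integrity and library quality as usual. Sum the raw counts from the two pieces of each liver, since the mouse is the biological replicate. Fit treatment in DESeq2 or edgeR, adding collection day if it varied, and report fold changes with adjusted p-values. Plot each mouse to confirm that no single animal drives the result. If the increase holds, report it as a response of the liver to the drug.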